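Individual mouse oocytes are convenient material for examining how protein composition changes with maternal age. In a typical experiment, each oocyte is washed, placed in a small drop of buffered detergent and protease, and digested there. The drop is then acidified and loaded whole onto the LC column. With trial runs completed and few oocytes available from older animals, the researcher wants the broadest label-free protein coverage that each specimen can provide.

Broad coverage requires attention to cysteine. Detergent and protease leave disulfides intact and thiols open to oxidation, so the affected peptides are missed. Conventional reduction followed by alkylation addresses this, but brings extra manipulation, contamination and side reactions.

For direct injection, reduction alone can serve. Include 1 mM fresh dithiothreitol (DTT) in the digestion drop as a starting concentration. Use Lys-C alongside trypsin to leave fewer uncut sites; 0.01% dodecyl maltoside can be enough detergent. After digestion, acidify immediately to about pH 2, where thiols reoxidize slowly, and keep the sample cold until injection. Identify peptides with cysteine unmodified, switching off the customary fixed carbamidomethylation.

Protein identifications may improve by somewhat under a tenth, although the evidence is limited and laboratories disagree. Test the change on comparable spare oocytes, with and without DTT, in random run order. Count cysteine peptides and total identifications without match-between-runs or pooled references.

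This approach is unsuitable for mapping native disulfides, and peptides destined for neutral or basic conditions still require alkylation.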